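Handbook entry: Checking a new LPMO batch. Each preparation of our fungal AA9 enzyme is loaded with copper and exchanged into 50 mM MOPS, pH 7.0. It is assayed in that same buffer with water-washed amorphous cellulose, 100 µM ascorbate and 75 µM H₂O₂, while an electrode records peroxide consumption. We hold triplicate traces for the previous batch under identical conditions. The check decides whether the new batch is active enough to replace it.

LPMO traces depend on copper reduction, cleavage and enzyme survival. In some LPMOs, phosphate slows reduction about tenfold and hastens inactivation while sparing initial rates. Here both storage and assay use MOPS, so the usual comparison is valid.

1. Record triplicates at matched enzyme concentration, diluting until the slope is resolved, because fast starts are easily missed.
2. Subtract an enzyme-free blank to remove background peroxide loss.
3. Compare initial rate and total turnover separately, since speed and lifetime can differ.
4. Accept the batch if both agree within normal assay variation.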